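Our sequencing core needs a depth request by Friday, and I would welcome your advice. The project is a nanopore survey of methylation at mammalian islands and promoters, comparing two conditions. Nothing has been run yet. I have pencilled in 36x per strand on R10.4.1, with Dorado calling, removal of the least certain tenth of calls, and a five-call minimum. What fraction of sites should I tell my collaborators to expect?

Tell them that about a tenth of island sites may be lost to filtering, on top of those with too few reads. Scaling coverage by 0.9 would promise nearly everything, but uncertain calls recur at the same positions. Ordering more depth may therefore buy little. This is a rough allowance from slender evidence, so ask the core to run a pilot first.

On that pilot, freeze the threshold genome-wide and count calls before (N) and after (V) filtering for each site and strand. For islands, each GC bin, and CpG-rich and CpG-poor promoters, find the percentage of all sites with N ≥ 5 yet V < 5. Keep a separate tally for N < 5. Size the main experiment from the V distribution in your targets.

Also warn them that missing sites seem to be mostly unmethylated, so averages may read high. Check this with bisulfite data if available, and confirm that conclusions survive removing sites with above-average rejection rates. Should the loss be unacceptable, assess another caller or a milder threshold before committing.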